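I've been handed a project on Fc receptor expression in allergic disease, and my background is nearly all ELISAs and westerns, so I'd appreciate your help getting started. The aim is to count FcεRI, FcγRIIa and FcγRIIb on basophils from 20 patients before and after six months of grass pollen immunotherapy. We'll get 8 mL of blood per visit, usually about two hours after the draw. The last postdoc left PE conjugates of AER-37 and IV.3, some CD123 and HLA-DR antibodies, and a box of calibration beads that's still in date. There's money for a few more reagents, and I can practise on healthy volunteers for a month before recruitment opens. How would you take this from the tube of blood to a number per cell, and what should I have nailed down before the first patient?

I'd stain whole blood and convert PE fluorescence to antibodies bound per cell. Your FcγRIIa tube needs a blocking step, because saturating IV.3 can also bind FcγRIIb, and basophils carry roughly ten times more IIb than IIa.

First identify your beads: PE beads such as Quantibrite need a known PE-to-antibody ratio, ideally 1:1, while capture beads must be stained with each antibody. Buy the FcγRIIb-specific clone 2B6 as both a PE conjugate and an unlabelled aglycosylated (N297Q) blocker, plus human Fc block, CD19, CD45, a viability dye and lysing solution.

Collect into EDTA and wash out the plasma with cold azide-containing buffer. Use 200 µL of blood per tube, with one tube per PE antibody and one without PE for background, all containing Fc block and the gating antibodies. Preincubate every IV.3 tube, never the FcγRIIb tube, with unlabelled 2B6 at 10 µg/mL for 15 minutes, and leave it in. Stain for 30 minutes at 4°C in the dark, lyse, wash and collect at least 1,000 basophils, gated as live, low side scatter, CD123-bright, HLA-DR-negative singlets. Run beads at identical settings, convert median PE using their log-log curve, and subtract background.

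Spend the practice month titrating each antibody to saturation. IV.3 cross-reactivity varies between labs, so compare basophils with and without 2B6, checking that it brings B cells near background and spares monocytes. Check that your Fc block doesn't reduce specific staining. Then test delays of one, two and four hours, aim for replicate CVs under 10%, and fix the protocol.

Before recruitment, reserve single reagent lots and freeze reference cells for every run. Save plasma for total IgE, since FcεRI tracks it, although AER-37 binds whether or not IgE is attached. Record pollen season and time since the last dose, as both could confound your comparison.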